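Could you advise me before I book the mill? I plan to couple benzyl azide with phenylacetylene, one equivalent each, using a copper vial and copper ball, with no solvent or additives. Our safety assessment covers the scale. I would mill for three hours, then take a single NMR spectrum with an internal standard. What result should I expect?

Whenever something is scored just once, I ask whether the time allowed was chosen for faster cases. If so, a reaction that is only partway through can be mistaken for one that doesn't work. This happens with bulky aryl azides and propiolamides over copper mesh in steel jars. Three hours without additives can give very little, whereas one equivalent of sodium ascorbate and six to eight hours can give a good yield.

For that to catch you out, your reaction would have to be slow relative to your booking. But yours are the classic unhindered click partners, and milling them in a copper vial with a copper ball is an established method that works well within that time without a reductant.

Expect high conversion to the triazole. Book your three hours, leave the recipe alone and take the one spectrum.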